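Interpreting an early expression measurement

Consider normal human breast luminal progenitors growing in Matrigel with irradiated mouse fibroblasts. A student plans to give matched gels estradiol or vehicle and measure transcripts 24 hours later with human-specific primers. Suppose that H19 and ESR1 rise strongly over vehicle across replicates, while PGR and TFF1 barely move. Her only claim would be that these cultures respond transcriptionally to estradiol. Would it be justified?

The claim concerns transcripts, measured directly against matched vehicle. Feeders cause trouble when the endpoint is colony-forming frequency, which they raise by themselves, concealing much of estradiol's effect. That result differs among laboratories, so a colony experiment calls for dense, feeder-free gels, checked against equally seeded gels with feeders. Nothing in her conclusion depends on that frequency. Although estradiol usually induces PGR in normal breast cultures, flat PGR and TFF1 do not cancel a clear rise in other genes. She should report the H19 and ESR1 response as measured.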